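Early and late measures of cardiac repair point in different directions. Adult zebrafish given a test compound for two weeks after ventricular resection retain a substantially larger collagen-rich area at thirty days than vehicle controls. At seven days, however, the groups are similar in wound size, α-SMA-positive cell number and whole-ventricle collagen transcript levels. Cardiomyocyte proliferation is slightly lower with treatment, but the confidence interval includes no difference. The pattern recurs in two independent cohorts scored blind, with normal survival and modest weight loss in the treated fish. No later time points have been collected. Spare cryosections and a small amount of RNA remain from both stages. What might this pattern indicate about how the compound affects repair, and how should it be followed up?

My best bet is impaired scar clearance, but stronger early fibroblast activation remains possible. After resection, zebrafish fibroblasts activate with little α-SMA induction, and whole-ventricle RNA dilutes local changes. Prolonged deposition after day seven or slower muscle regrowth could also explain it, and the proliferation result is inconclusive.

- Use the RNA for postnb, fn1a, mmp2, mmp9, mmp13a, timp2b and col1a2 at both stages. Persistently raised collagen transcripts would favour continued deposition.
- Probe sections for postnb with tcf21, which marks fibroblasts and epicardium. More double-positive wound cells at seven days would favour stronger early activation.
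- Stain sections for macrophages and myocardium, and apply collagen hybridising peptide without heat retrieval. Less peptide binding relative to total collagen would support reduced degradation.
- Repeat with collections at 14, 30, 60 and 90 days to distinguish delay from permanent scarring, comparing first-week with second-week dosing. Include vehicle controls fed to match the weight loss, which could itself slow regeneration.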